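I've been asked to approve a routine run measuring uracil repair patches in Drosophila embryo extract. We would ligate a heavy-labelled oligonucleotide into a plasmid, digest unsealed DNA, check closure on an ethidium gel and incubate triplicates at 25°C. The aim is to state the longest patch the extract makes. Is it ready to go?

We'd be inferring a maximum from one physical version of the substrate. If shape governs how proteins engage it, that maximum could move when the shape changes.

Our version is relaxed, because it is closed by ligation. In Xenopus egg extract, such DNA shows a ceiling near two nucleotides, yet supercoiling takes about two-thirds of patches beyond it, probably by altering protein assembly. I don't know that flies behave likewise, but we risk an underestimate.

I'll approve it with a second arm. Half the plasmid gets gyrase and ATP for three hours at 37°C, half gets mock treatment, and both are repurified. I'll check supercoiling with chloroquine, since ethidium distinguishes closed forms poorly. If topology matters, the paired distributions should differ. Either way, our stated maximum must specify the topology, sequence and extract concentration tested.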